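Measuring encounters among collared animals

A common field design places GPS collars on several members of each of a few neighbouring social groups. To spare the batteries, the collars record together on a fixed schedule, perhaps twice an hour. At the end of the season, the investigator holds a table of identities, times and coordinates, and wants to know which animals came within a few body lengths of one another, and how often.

A quick analysis can make close companions look like casual associates. Interpolating each track reveals rare encounters between fixes, but separately smoothed paths can drift apart, erasing observed contacts. Within groups, these losses can exceed the gains.

Therefore, calculate every pair's daily rate twice: from raw fixes, and from minute-by-minute predictions collapsed to the original fix interval. Even counting an interval whenever any minute is close does not prevent losses. Tally rises and falls within and between groups. Use the predictions to find rare links, and report raw rates alongside them wherever group-mates lose contacts.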